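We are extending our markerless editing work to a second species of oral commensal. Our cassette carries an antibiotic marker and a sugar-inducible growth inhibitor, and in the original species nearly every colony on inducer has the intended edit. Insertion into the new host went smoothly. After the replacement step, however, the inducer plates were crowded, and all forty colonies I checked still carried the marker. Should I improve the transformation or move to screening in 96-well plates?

Your plates may be applying no selection, so test that first. Successful insertion only shows that the host tolerates the cassette. Versions that are interchangeable in one species can differ a thousandfold in its relative through a single repressor substitution.

1. Plate dilutions of several insertion clones, given no replacement DNA, with and without inducer. Divide uninduced by induced CFU/mL to obtain R.

2. Sequence the repressor, promoter, ribosome binding site, and inhibitor gene, and check the host for a matching antitoxin.

3. If R is near one, compare other variants at this locus and a second site. For xylose-inducible fst-sm, begin with XylR(A7T), since XylR(A7S) gives essentially no selection in Streptococcus gordonii. Few strains have been characterized, so let your counts decide.

4. Resume when R reaches 1,000 and uninduced growth is normal. For replacement frequency f, calculate p = f/(f + 1/R) and test ln(0.05)/ln(1 − p) colonies for 95% confidence of a hit.

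At f = 0.001, a working cassette reduces the screen from thousands to about five. Include a no-DNA control and sequence your marker-free candidates.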